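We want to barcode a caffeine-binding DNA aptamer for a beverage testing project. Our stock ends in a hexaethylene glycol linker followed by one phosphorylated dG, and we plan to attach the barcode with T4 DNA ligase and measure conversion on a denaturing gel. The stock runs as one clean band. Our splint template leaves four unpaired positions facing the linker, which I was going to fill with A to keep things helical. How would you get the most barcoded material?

Keeping that stretch helical would work against you. Four stacked adenines span roughly 26 Å, and your linker usually covers only about 19 Å, so the dG struggles to reach the barcode.

My first choice would be to cut the template to two unpaired positions, which span just under 19 Å, and make both T. If four positions are unavoidable, use T throughout. Thymidines seem to loop out when there are too many, and at this length they should give severalfold more product than adenines. Looping is an inference, and the guidance rests mainly on tethered dC, so compare two, three and four Ts with your own aptamer.

Mix 3.3 µM aptamer with 1.25 equivalents each of splint and barcode, 4 µM ligase and no more than 33 µM ATP. Ordinary ligase buffer contains far too much ATP. Incubate at 20°C, sampling up to six hours and again at 20 hours.

Quantify starting material, product and the adenylate about one nucleotide above the starting band. Mostly unchanged aptamer points to the spacer, whereas accumulating adenylate calls for less ATP, a pairing check or more time.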